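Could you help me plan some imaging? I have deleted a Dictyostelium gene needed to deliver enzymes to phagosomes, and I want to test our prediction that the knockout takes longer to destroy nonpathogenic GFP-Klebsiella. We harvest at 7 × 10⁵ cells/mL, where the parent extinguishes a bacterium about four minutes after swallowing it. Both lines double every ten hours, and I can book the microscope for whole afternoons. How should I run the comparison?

Keep your usual harvest density. A four-minute baseline causes trouble when a line is expected to beat the control, because so little time remains to be saved. In that case it helps to slow the control by growing denser cultures. You predict that the knockout takes longer, and a delay stands out well against a quick parent.

1. Seed both lines at about 1.3 × 10⁵/mL, which should give 7 × 10⁵/mL after 24 hours. Count them at harvest and keep them closely matched, because an overgrown knockout could look defective through density alone.

2. Rinse cells and bacteria in pH 6 phosphate buffer with 100 mM sorbitol. Allow the bacteria to settle, then add roughly a third as many amoebae.

3. Record for two hours at 30-second intervals. Take five planes spaced by 3 µm, so that a bacterium leaving focus is not scored as destroyed.

4. Film the parent in every session. About 30 bacteria per line in each of eight independent sessions is a reasonable starting plan.

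5. Time each bacterium from engulfment until its GFP disappears, and draw Kaplan–Meier curves. Enter any that are still glowing when their tracks end as censored. Discarding them would remove the very events that reveal a defect.

6. For each session, take the area under each curve from 0 to 75 minutes and calculate 100 × parent area / knockout area. Estimate the mean and its confidence interval with sessions as the replicates. A value below 100 means slower destruction.

7. Compare phagocytosis and macropinocytosis between the lines, and confirm that the scores do not follow small differences in harvest count.

If the knockout is consistently slower while feeding normally, you can report impaired bacterial destruction under your standard growth conditions.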